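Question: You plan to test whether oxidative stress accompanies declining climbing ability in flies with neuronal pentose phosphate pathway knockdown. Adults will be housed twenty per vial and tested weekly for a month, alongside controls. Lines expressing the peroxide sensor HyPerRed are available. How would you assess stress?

Model answer: A sensor would rely on cells whose metabolism is being altered, and such alterations can change signal generation itself. Anti-androgens, for instance, can brighten a viability assay without adding cancer cells, probably by speeding dye conversion. Here the knockdown might act on HyPerRed, and any lost fluorescence would wrongly suggest that poor climbers have little peroxide.

Limited observations show that persistent redox disruption can silence such sensors more than ageing does. I would therefore verify HyPerRed weekly in each genotype, using sensorless background controls and a challenge adapted from larvae: 600 µM peroxide, then 10 mM pyruvate. I would compare only weeks when all groups respond, and measure late damage independently as 4-hydroxynonenal staining divided by N-cadherin.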